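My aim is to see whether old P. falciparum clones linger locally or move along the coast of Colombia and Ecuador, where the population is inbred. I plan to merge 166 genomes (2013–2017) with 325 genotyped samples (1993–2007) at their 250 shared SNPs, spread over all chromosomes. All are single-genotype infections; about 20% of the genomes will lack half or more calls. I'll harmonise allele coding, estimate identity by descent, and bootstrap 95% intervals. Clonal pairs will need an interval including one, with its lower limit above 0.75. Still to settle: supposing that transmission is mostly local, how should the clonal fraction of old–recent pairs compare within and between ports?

Think of what one of your parasites goes through. It copies itself in blood every two days, gets taken up by a mosquito, and mates within the hour. Where transmission is low, its partner usually comes from the same clone, so meiosis changes almost nothing. It then enters someone nearby, unless its host has travelled. Outcrossing could break up its genotype over the years between your collections, but in this inbred population some clones should survive. Once it is sampled, waiting and storage can damage its DNA, which mostly costs you calls and leaves its identity unchanged.

That makes me ask whether enough calls remain to recognise it. With 250 dispersed SNPs, or even 100, a clone should match almost everywhere, whereas a relative sharing half its genome should differ at very roughly 15–20% of reasonably informative sites. Your lower limit of 0.75 also rejects most ambiguous pairs. The exception is a genome with only a few dozen calls or fewer, which could match perfectly by chance and give a deceptively tight bootstrap interval. That should concern only the worst of your incomplete fifth. To erase or reverse the geographical pattern, those errors would have to be numerous and concentrated in particular ports, which seems unlikely. You can check by repeating the comparison for pairs sharing at least roughly 100 calls, and by not letting sparse samples bridge clonal groups.

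If transmission is mostly local, you should see a higher clonal fraction among old–recent pairs from the same port than among pairs from different ports. Both fractions will probably be small, and lower than for contemporaneous pairs, because clones die out or recombine. Occasional between-port matches would reflect movement, most plausibly between well-connected ports. Your panel should resolve that contrast for ports sampled in both periods.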